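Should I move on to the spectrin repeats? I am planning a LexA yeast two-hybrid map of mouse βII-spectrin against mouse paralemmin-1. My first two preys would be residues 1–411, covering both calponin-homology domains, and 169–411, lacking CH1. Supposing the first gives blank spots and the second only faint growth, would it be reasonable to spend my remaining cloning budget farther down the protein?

Stay with this region and clone 185–411. Blank and faint are what those two preys give with paralemmin-1, even though the region can signal strongly. Your 169–411 respects the domain boundary but retains the first helix of CH2, which holds the signal down. Starting sixteen residues later removes it.

Run the new prey beside 169–411, with empty bait vector for each and a blot to compare amounts. Once it shows bait-dependent growth at a similar protein level, spend your budget narrowing down 185–411. Make 231–349 next, as it works almost as well.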